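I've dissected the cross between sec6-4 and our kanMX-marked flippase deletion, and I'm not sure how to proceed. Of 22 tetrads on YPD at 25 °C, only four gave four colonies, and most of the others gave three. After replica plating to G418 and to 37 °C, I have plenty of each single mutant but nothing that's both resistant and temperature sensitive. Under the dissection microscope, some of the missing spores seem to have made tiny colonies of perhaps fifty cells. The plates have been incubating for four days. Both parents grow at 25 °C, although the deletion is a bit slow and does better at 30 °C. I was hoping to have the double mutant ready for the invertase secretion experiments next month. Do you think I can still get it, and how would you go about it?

Probably, though you may need a conditional version. Your tetrads fit the 1:4:1 pattern expected for unlinked genes with a lethal or very sick double mutant. Check that the microcolonies are the doubles by inferring their genotypes from their sisters.

I'd start the first three steps together:

1. Keep the plates another week, wrapped, and streak anything that grows. Distrust sudden fast growers, which probably carry suppressors.
2. Dissect about 20 more tetrads each at 27 and 30 °C, with both parents alongside. Your deletion seems cold sensitive, so there may be a window that suits both mutations.
3. Transform the diploid with the flippase gene on a URA3 CEN plasmid, dissect, and pick Ura+, G418-resistant, temperature-sensitive spores. Test them on 5-FOA at 25, 27 and 30 °C beside covered single mutants. If only the doubles fail throughout, you have synthetic lethality.
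4. If so, put an auxin degron (with TIR1) or a repressible promoter on the flippase in sec6-4. Order primers now to make next month feasible. Choose Tet-off over GAL, since changing carbon source complicates invertase induction.

For the assay, use two or three independent isolates and include both single mutants and an unshifted sample, as the double may already retain invertase before the shift. Check that your background is SUC2, too, since some lab strains lack it.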